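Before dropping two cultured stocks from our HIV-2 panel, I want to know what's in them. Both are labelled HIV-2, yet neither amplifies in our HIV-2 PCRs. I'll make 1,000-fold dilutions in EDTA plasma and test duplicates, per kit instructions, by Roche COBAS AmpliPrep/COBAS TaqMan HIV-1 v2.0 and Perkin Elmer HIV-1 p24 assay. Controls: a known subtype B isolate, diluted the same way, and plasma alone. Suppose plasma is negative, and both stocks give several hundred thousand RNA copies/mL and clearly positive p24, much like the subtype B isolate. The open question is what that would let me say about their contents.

Both kits were designed around HIV-1, so the main question is whether concentrated HIV-2 could fool them. The capsid proteins share epitopes, making p24 alone imperfect evidence. The Roche assay, however, needs matching primers and probes in gag or the LTR, where HIV-2 differs substantially. Your readings imply several hundred million copies/mL in the stocks. Even a very rich HIV-2 culture would need fairly efficient amplification to mimic that, while also failing your HIV-2 PCRs. That is very unlikely.

The RNA kit also assumes patient plasma, whereas culture fluid can carry viral DNA from lysed cells. That could inflate the count, but it would still be HIV-1 sequence. Your dilution makes the matrix 99.9% plasma, and the negative control excludes the diluent as the source.

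You could say that both stocks contain abundant HIV-1, with no HIV-2 detected by your PCRs, and were most likely mislabelled or overgrown by HIV-1. That justifies dropping them and telling the supplier. It doesn't exclude a minor HIV-2 component or establish infectivity, and resembling the control doesn't make them subtype B. Sequencing pol would give the subtype and help trace their origin.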